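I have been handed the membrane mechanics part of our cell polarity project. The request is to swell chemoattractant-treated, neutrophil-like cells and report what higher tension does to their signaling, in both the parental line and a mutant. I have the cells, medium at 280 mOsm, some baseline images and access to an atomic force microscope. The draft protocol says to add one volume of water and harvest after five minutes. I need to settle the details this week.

Everything depends on whether that one volume raises tension, and I cannot assume it does. It gives 140 mOsm, where stimulated HL-60 cells can stay polarized with their tether force still around 40 pN. At 70 mOsm I would expect 55–60 pN and no polarity. The threshold between them is unknown. The evidence for no change at 140 is also modest, leaves room for a small or fleeting rise, and is not consistent among labs. I need to test it here.

My first job is therefore a titration. Water added equals V(C₀/C − 1), with V my initial volume, C₀ equal to 280 and C the target. One, two and three volumes will give 140, about 93, and 70 mOsm. I must put chemoattractant in the water, or I will be changing the stimulus too.

I will watch the cells before booking the AFM. If their leading edges carry on, I am probably still within what they can buffer.

Then I need readings from each cell on both sides of the shock, the second at about five minutes. I will use concanavalin A on the cantilever, 100 pN of contact for 5–10 seconds, and a 10 µm pull held until rupture. The rupture step gives F. Staircase traces mean multiple tethers, and anything lasting past 15 seconds may contain actin, so I will drop both. Apparent tension follows from F²/(8π²B), assuming that bending rigidity B stays near 2.7 × 10⁻¹⁹ J.

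My working dose will be the least dilution that repeatedly raises force in the same cell. There, WAVE2 should leave the membrane and Akt S473 phosphorylation should climb.

That much water has other effects, so I will repeat the key findings with a 40% radial stretch, against cells plated on substrate stretched beforehand. I will also compare mutant and parent before any shock, since their tensions could converge at 70 mOsm and conceal a real difference.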